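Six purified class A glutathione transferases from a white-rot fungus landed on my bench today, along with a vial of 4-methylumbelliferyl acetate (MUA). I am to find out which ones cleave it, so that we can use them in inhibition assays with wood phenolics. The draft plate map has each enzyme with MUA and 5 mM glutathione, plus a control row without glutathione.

That control row is really a second assay. These enzymes can cleave MUA slowly without glutathione, and adding it accelerates some isoforms while leaving others undetectable. Subtracting the row could discard usable proteins.

I'll run 2 µM enzyme with 200 µM MUA for an hour, with and without glutathione. Each condition gets its own enzyme-free blank, since glutathione itself cleaves MUA. An initial slope clearly above either matching blank counts, provided a mock purification stays quiet. Then I'll test the phenolics for inhibition of the glutathione-free reaction.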